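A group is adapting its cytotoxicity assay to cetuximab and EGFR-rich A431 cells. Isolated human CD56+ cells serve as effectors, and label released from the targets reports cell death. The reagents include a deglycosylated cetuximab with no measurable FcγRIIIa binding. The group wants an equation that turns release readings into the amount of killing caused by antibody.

Each well releases label through leakage, natural killing and antibody-driven killing. Remove leakage by calculating L = 100 × (sample − spontaneous)/(maximum − spontaneous).

At concentration c, the parent gives Lp(c) = B + P(c), where B is natural killing. The deglycosylated form gives Ld(c) = B + D(c). Their difference is P(c) − D(c), which equals the desired P(c) only if D(c) is zero.

Suppose deglycosylation weakens potency k-fold, so that D(c) is roughly P(c/k). With relatively insensitive effectors such as NK92, c/k stays below the response threshold. Primary cells have a far lower threshold, so D can become substantial despite undetectable receptor binding. For trastuzumab, expect k near 200 and about 40% of parent lysis at 1 µg/ml. Those figures rest on one antibody, so measure cetuximab's own.

It follows that B must come from effectors and targets without antibody. Titrate both forms identically within each donor, from 0.0001 to 1,000 ng/ml, and calculate P = Lp − B and D = Ld − B. Estimate k as the concentration ratio at equal lysis. Call the control silent only where D is indistinguishable from zero.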